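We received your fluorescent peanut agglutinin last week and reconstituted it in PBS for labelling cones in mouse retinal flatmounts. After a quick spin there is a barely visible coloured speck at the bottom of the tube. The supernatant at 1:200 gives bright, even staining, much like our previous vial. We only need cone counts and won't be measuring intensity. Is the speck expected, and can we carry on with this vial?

Yes, a tiny speck is common, and you can carry on with this vial. It is most likely a little aggregated lectin left from freeze-drying or reconstitution. Bright, even staining at your usual dilution shows that plenty remains in solution, so your cone counts should be unaffected.

Stay at 1:200 and leave the speck undisturbed. Before each use, spin the stock at about 10,000 g for a minute or two and pipette from the top, since stray aggregates make bright dots that automated counting can mistake for cones. Store it in the dark as the datasheet directs, avoiding repeated freezing and thawing. You would only need a replacement if the stock turned cloudy or the deposit grew and staining faded.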